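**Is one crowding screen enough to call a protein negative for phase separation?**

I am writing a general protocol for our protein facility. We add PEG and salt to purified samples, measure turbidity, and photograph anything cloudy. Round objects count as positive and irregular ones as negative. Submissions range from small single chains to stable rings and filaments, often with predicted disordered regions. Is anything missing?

**Best answer:** Add a branch for the rings and filaments. Assembly can immobilize their disordered regions, so they may aggregate under crowding even when their subunits can condense. Your rule would call them negative.

For each, establish the minimum urea that breaks up the assemblies while retaining the folded core, using light scattering and circular dichroism. Around 3 M is a starting guess with little evidence of generality.

Expose the protein to urea ahead of PEG and salt, and hold the required level through imaging. With equal volumes, the final concentration is simply the average, so a 4 M protein premix and a 2 M crowder solution give 3 M. Include controls lacking urea, lacking PEG and salt, and lacking all three.

Ask users for an assembly-defective variant too. Its condensation without urea supports subunit release as the cause.

Skip this branch when the core unfolds before dissociation or when oligomerization drives condensation. Report the assembly state with every result, and describe positives as showing a capacity to condense in vitro.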